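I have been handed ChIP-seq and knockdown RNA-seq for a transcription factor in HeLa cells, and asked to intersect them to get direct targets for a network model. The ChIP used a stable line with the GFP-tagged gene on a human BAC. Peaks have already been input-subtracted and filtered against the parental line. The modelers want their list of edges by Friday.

What differs between these lines besides the tag? One has extra copies of everything on the BAC, and those reads land at the native locus. If dosage rises c-fold, subtraction gives me c × (ChIP − input), so faint background could pass as binding. The parental line wouldn't catch it. I could end up drawing a false self-loop, especially as the knockdown guarantees that the factor's transcript changes.

So I will get the clone's end coordinates and quarantine every peak between them, whatever its score or reproducibility. I will train a motif on what remains. A quarantined peak comes back only with independent backing, such as a convincing match near a sharp summit, and only if similarly sized random windows there seldom match.

The dosage explanation is unproven, so I should check my own data. I will compare the interval's count with its length-proportional share of all peaks and with equally long flanks, and see whether the quarantined peaks are motif-poor.

Only then will I intersect with expression. The modelers will get the coordinates, the recovered peaks and the unresolved ones, which may include real binding.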